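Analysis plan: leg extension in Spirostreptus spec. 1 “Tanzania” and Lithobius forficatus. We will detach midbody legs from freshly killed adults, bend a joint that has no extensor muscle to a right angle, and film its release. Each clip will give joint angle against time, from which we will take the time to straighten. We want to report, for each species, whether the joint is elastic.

Scoring these clips alone would wrongly give both species elastic joints. Both sets of legs will spring straight, but whole legs may hold fluid that bending pressurizes. The millipede's leg takes several seconds once its coxa is removed, and its isolated joints do not extend, whereas the centipede's stay fast.

We will therefore also cut both adjoining segments at mid-length, leave the ends open so that they cannot hold pressure, and film the same bend. Only joints that spring back in this state will be reported as elastic.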